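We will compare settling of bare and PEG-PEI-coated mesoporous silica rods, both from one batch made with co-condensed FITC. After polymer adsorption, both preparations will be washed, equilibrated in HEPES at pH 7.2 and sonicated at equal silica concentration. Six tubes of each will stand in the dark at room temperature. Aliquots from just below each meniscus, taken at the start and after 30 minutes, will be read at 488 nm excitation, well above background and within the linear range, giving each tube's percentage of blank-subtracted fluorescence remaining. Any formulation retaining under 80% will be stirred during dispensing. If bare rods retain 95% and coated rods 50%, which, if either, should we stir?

The decision depends on whether lost fluorescence near the meniscus represents lost particles. Fluorescein is sensitive to its surroundings, and PEI can change its brightness by altering the local pH even in buffer. Equal silica concentrations therefore need not give equal signals. However, each tube is compared with its own starting value, so any constant difference in brightness cancels, as does any dye lost during coating and washing.

A change in brightness during the test would not cancel. To mimic this result, though, the coated rods would have to dim by half in 30 minutes, after equilibration in buffer and while standing in the dark. Neither pH drift nor photobleaching is a plausible cause under those conditions. The readings are also well above background and within the linear range, which disposes of blank error and saturation.

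Released dye could hide settling because it would remain in solution. For the coated rods, that would mean true retention was below 50%, strengthening the case for stirring. For the bare rods, a true retention of 80% would read as 95% only if about three-quarters of the starting signal came from free dye. That is unrealistic for washed particles with a covalently incorporated label.

The coating may also cause aggregation through polymer bridging or charge neutralization. Since both preparations come from one batch and are sonicated at the same concentration in the same buffer, such aggregation is a property of the formulation being dispensed, and the settling it causes should count.

The readings can therefore be taken at face value. At 50% retention, the coated rods fall well below the 80% threshold and carry a clear risk of uneven dosing, while the bare rods, at 95%, carry little risk over the 30 minutes tested. The coated rods should be stirred during dispensing, and the bare rods can be dispensed without stirring.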